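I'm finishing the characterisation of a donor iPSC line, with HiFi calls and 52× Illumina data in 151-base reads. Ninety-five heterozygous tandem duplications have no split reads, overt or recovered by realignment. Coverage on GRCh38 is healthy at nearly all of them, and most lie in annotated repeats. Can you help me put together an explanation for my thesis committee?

Your healthy coverage was measured on GRCh38, where reads from other copies and error-laden reads all contribute. It doesn't tell you whether the junctions were read properly. Nor does a repeat annotation prove they match the reference: typically about three quarters of duplications like yours are distinguishable, yet attract very few accurate reads.

Start with those at least 4 kb from another variant. Assemble the carrier haplotype with 2 kb on each side, retaining it only with one correctly sized event, three or more closely matching spanning reads and no residual variants.

Compare each 151-base breakpoint window's alignment score on local GRCh38 with its score after adding only the duplication. Record the fraction that improves. Then align your Illumina reads to the assembled alleles and count perfect junction matches. Do likewise for supported heterozygous duplications, which should fall somewhat short of 26.

Show the committee what proportion are uninformative (below 0.3), probably poorly sequenced (at least 0.5, under five reads), or high on both and needing a pipeline review. List intermediate cases separately, and leave the mechanism open.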